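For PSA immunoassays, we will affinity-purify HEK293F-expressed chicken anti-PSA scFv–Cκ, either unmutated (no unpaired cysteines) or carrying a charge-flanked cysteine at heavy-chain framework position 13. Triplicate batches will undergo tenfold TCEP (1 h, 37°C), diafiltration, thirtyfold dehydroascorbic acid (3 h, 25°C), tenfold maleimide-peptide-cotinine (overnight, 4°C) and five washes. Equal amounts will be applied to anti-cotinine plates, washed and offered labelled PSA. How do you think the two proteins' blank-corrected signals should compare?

A signal requires a protein that both carries cotinine, to stay on the plate, and still binds PSA. The engineered cysteine will be secreted largely capped with cysteine or glutathione. TCEP removes that cap, diafiltration clears it along with the reductant, and the freed thiol can then react with maleimide. Framework position 13 is exposed and distant from the binding loops, so attachment there should preserve PSA recognition.

Could TCEP also open native disulfides and let the unmutated protein become labelled? Those bonds would have to be reduced and remain open until the maleimide arrived. The intradomain disulfides are buried and largely resist mild reduction without denaturant, and the dehydroascorbic acid step recloses pairs that do open. Reaction with lysines is slow in the cold at the usual near-neutral pH. The unmutated protein should therefore acquire very little cotinine and wash off the plate.

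The cysteine variant should give a strong PSA signal across the three batches, while the unmutated protein stays close to zero after blank correction.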